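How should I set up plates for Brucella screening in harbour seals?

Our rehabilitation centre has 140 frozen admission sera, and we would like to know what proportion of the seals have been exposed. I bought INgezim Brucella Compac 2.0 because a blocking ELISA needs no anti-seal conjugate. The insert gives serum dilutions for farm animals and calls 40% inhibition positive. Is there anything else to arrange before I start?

Best answer: Establish a seal dilution first. Concentrated serum can probably block the kit's antibody nonspecifically, and in dolphins, livestock dilutions can make up to roughly a quarter of negatives read positive.

Run culture-confirmed seals and dozens of known negatives (captive, with no wild contact or compatible illness, and previously seronegative) in duplicate at 1:5, 1:10, 1:20 and 1:40. Among dilutions where no negative reaches 40% inhibition, take the one detecting the most infected seals, since overdilution loses true positives. Dolphins provisionally need 1:20, but seals require their own check.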